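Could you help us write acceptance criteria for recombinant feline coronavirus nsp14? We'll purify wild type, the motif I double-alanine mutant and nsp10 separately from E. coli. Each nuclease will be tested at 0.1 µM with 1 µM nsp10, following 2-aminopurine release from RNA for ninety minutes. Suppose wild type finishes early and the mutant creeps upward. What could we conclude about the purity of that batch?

Your criterion would credit everything in a disabled enzyme's tube to something else. That works only if the disabling is complete, because even feeble catalysis adds up over a long incubation. On a first-order estimate, an enzyme with 5% activity converts about half its substrate in five times the period wild type needs to reach 95%. With plentiful nsp10 and ninety minutes, you could therefore reject perfectly clean protein.

I can't say whether the feline mutant retains anything. SARS-CoV-2 D90A/E92A can give a slow, nsp10-dependent 2-aminopurine signal, and a related coronavirus mutant can also retain activity. Other labs find the SARS-CoV-2 mutant inactive by FRET or gels, and the disagreement is unexplained.

The creeping trace alone would therefore leave purity undecided. Add wells containing only 1 µM nsp10, only 0.1 µM mutant and only 0.1 µM wild type, and compare them with the mixtures against an enzyme-free blank. Suspect RNase if nsp10 or the mutant reproduces the creep by itself. If it takes both, intrinsic activity is supported, although wild-type carryover would look similar. Check that preparation by gel before deciding its fate.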